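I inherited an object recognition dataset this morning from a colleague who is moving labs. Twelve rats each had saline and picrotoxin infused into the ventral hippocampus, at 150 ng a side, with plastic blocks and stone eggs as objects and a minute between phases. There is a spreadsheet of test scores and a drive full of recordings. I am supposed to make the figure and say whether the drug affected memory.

My temptation is to plot (novel − familiar)/(novel + familiar) and stop, since the literature calls this dose subconvulsive. But it can give most rats seizure-related signs with no shock or thirst involved, and it can cut their exploration during sampling. Either could masquerade as amnesia. Not every lab sees this, so I need to look.

The recordings come first, then. I will log wet dog shakes, facial twitches, running fits, clonus and falls for all twelve, and time their sample exploration. Beforehand, I will commit to dropping rats that convulse or explore for under 5 seconds in either phase. That leaves the mild shakers in, so I must ask whether they, or the poor samplers, carry any deficit. Even quiet footage cannot exclude nonconvulsive seizures.

If either problem shows up, my caption will say "impaired novelty preference" and explain why.

For a repeat, I would pilot downward without trusting 100 ng, which can do the same things. I also want counterbalanced muscimol sessions. I cannot call this task hippocampus-independent when dorsal inactivation can disrupt it at our delay.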